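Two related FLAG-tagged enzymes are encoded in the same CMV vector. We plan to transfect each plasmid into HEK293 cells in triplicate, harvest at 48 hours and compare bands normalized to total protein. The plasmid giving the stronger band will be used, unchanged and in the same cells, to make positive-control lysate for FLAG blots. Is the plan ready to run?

Two different candidates are being ranked under one condition. Such a ranking favours whichever the condition happens to suit, and misleads when it is carried elsewhere or credited to the candidates themselves. A vector can restrict one coding sequence far more than its relative, so a claim that either enzyme is inherently poorly expressed would need a second vector with a different 5′ untranslated region.

Here, however, the thing being chosen is the whole plasmid, and it will be used exactly as tested. The backbone may well hold one enzyme back, but that cannot change which existing plasmid gives the brighter control. Run the triplicates as planned and keep the stronger one.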